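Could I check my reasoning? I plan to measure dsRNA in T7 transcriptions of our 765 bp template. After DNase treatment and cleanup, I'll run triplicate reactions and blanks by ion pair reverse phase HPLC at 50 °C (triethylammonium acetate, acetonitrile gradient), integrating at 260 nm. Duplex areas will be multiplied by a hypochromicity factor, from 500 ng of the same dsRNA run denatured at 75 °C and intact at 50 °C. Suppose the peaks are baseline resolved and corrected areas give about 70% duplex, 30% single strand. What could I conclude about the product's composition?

If 70:30 turned out to be wrong despite clean blanks and resolved peaks, I would first suspect the correction. Pairing lowers absorbance at 260 nm, so multiplying the duplex area by the denatured-to-intact ratio is the right direction. Incomplete melting at 75 °C would make that factor too small, but triethylammonium acetate and acetonitrile at that temperature normally denature RNA well, and a surviving duplex peak should be visible. Even a 10% error in the factor would move 70% by only about two points.

Next I notice that the correction puts the duplex on the scale of single strands at 75 °C, whereas the actual single strands are measured at 50 °C. Residual stacking and folding could make them absorb slightly less, and no blank would show it. If that shortfall were roughly 10%, the true ratio would be 70:33, or 68% duplex. That leaves the conclusion intact.

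Finally, I ask whether handling could change the pairing itself. A 765 bp RNA duplex should remain intact at 50 °C, as the intact reference run will confirm. Complementary strands could anneal during cleanup, but at transcription concentrations they will mostly have paired already, leaving chiefly whichever strand was in excess. Cleanup also removes nucleotides and short abortive transcripts, so the result describes the purified product.

I would conclude that the recovered RNA is about 70% duplex and 30% single stranded by mass, give or take a few points, so your reasoning holds. This is a fraction of nucleotides: if the single strands are full length, it corresponds to about 35 duplexes for every 30 free strands. Unequal transcription of the two strands is a plausible source of the remainder, although peak areas alone do not establish that.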